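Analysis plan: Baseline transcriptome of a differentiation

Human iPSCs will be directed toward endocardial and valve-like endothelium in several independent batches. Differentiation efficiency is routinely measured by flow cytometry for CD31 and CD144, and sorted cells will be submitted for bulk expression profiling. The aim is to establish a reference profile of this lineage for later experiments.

We will profile the LEPR+ CLDN5− subset of viable CD144+ cells, setting CLDN5+ cells aside for comparison. CD31 and CD144 alone would admit vascular endothelium and skew the reference toward its genes. LEPR is chosen over NPR3 because NPR3 selection omits valve endothelium. Staining will target extracellular epitopes, with a live vascular control for CLDN5. Since validation of this approach is sparse, sequencing will wait until qPCR confirms higher ART4 and lower PREX2 than in the comparator. The profile will be reported as endocardial-enriched, without distinguishing valve from chamber.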